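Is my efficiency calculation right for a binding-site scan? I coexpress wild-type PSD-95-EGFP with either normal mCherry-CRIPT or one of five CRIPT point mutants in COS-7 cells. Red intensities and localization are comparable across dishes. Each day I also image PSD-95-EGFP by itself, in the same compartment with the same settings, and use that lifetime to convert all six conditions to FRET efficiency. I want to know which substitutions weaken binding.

All your mutations are on the acceptor-tagged partner, so every dish contains the same donor protein, and your calculation is appropriate. Separate references become necessary when the donor fusion itself is mutated, because even a distant substitution can alter its unquenched lifetime by an amount comparable to FRET. Your daily PSD-95-EGFP dish already matches the donor in all six conditions. Keep its amplitude-weighted lifetime as τD, take τDA the same way from each cotransfection, and compare E = 1 − τDA/τD across the CRIPT variants.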